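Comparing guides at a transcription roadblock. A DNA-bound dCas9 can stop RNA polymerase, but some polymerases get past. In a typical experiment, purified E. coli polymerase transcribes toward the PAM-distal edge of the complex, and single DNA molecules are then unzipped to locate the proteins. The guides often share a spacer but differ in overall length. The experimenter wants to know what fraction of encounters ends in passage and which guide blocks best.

Begin with each guide's 5′ end, because equal binding does not imply equal blocking. The advancing polymerase rezips the DNA bubble and displaces the guide from that end. An unpaired tail weakens the block, probably by helping RNA–DNA separation start. An inverted repeat that pairs with the displaced DNA strand bridges the bubble and strengthens it.

1. Classify the guides. Expect roughly two-fifths read-through when unmodified, more with unpaired tails or terminal mismatches, and about a tenth with a six- or seven-nucleotide bridge. Never pad guides that must behave alike. Test bridges against both unmodified and noncomplementary-tail controls.
2. Size the experiment from a pilot. At 80% power and two-sided 5% significance, separating 40% from 60% needs about 100 collisions per guide, and 40% from 50% about 390. Replicate across chambers.
3. Stall polymerase, bind dCas9, wash, chase, quench and unzip. Fix chase time and GreB, which itself raises read-through.
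4. Record each chamber's starting fractions with both proteins (B), polymerase only (A), dCas9 only (C) and neither (N). Separately measure spontaneous loss probabilities for polymerase (r) and for dCas9 with each guide (d).
5. After chasing, record the fraction with polymerase over 60 base pairs upstream of the target (U) and the fraction bare or with polymerase downstream (F). Remove apparent passage without collision as follows:

   c = 1 − U/[(A + B)(1 − r)]

   q = c(1 − r) + r

   Read-through = (F − N − Bqd − Aq − Cd)/[Bc(1 − r)(1 − d)]

   Score eviction followed by stalling as removal without read-through.
6. Confirm that PAM-proximal read-through stays near zero, bulk run-off assays agree, and bridging guides remove the PAM-distal force dip in most traces.

Evidence for the tail effect is limited and its mechanism is inferred, so measure your own tail. Its dependence on length and structure, and its transfer to cells or dCas12a, are unestablished. The reasoning does not cover helicases.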